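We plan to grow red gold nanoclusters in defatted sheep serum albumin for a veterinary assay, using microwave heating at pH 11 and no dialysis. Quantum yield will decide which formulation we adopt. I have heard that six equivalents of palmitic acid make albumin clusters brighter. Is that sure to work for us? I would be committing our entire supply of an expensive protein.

No, it is not sure to work in sheep albumin, but it is the first thing to try. In defatted Sigma-Aldrich bovine serum albumin (BSA), under your conditions, six equivalents of palmitic acid raise quantum yield by about a quarter. Fat-free protein should therefore not be assumed best. Purity matters too: non-defatted ≥96% BSA gives roughly 30% less than ≥98%, so start with ≥98% protein if you can.

With your whole supply at stake, commit 120 mg first.

1. Prepare albumin at 40 mg/mL, chloroauric acid at 10 mM and sodium hydroxide at 1 M in deoxygenated deionized water. Dissolve palmitic acid in ethanol at 15 mg/mL.
2. Set up three batches. For each, vigorously stir 1 mL albumin with 1 mL gold solution for 90 seconds, add 0.2 mL hydroxide, and stir for 90 seconds more.
3. Microwave each at 150 W for 10 seconds and leave it for 20 minutes at room temperature.
4. Immediately take three 0.7 mL portions from each batch. Leave one untreated, give one 20 µL ethanol, and give the third 20 µL palmitic acid stock, which is about six equivalents. In BSA, addition straight after synthesis works as well as addition beforehand. The ethanol portion separates the fatty acid's effect from its solvent's.
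5. Keep everything at 4 °C until day four, then dilute to 1 mg/mL protein.
6. Excite at 280 nm and determine the yield of the 650 nm band against tryptophan, taking its yield as 0.12.

An equal rise in both treated portions means the solvent deserves the credit. No rise in either means you should drop the additive and use plain ≥98% albumin. If sheep albumin behaves like BSA, expect the palmitic acid portions to be brighter than the untreated ones. Provided they also beat ethanol alone, prepare the rest with 62 µL of stock per 40 mg protein.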